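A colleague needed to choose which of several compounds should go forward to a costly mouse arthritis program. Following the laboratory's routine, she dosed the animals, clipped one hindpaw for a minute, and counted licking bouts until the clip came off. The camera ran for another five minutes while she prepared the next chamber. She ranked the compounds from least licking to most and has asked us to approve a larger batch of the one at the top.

These counts come from mice dividing one minute among several responses, and intense shaking can apparently squeeze licking out. Her favorite compound could therefore be one that worsens pain. Before ordering, she should rescore the videos for shaking seconds and licking during the pinch, plus licking throughout the five minutes afterward. A compound that increases shaking and leaves mice licking after vehicle controls stop has heightened the response. She should advance only those that lower responding without a replacement behavior or impaired movement. Displacement is not firmly established, so she should also inspect each animal's bout timeline.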